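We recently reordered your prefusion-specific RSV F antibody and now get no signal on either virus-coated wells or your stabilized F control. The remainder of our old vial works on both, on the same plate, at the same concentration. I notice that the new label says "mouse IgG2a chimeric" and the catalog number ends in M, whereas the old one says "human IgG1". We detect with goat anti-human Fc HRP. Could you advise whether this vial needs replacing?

The vial probably doesn't need replacing, as the likely cause is your secondary antibody. The label indicates that you received the version with mouse IgG2a constant regions, which goat anti-human Fc HRP will not recognize. Your old vial working on the same plate shows that the antigens and detection reagents are sound.

You can confirm this on one plate coated with stabilized F:

- Test the new antibody at your usual concentration with anti-mouse IgG HRP, either Fc-specific or H+L, at its recommended dilution (often around 1:5,000).
- Run the old antibody with anti-human Fc HRP as your positive control.
- Include wells without primary antibody for each conjugate to check background.

If the signal returns, the vial is fine to use. Titrate it alongside the old one before switching, since a different conjugate will change the absorbance values, and save some of the old vial for that comparison.

The human IgG1 version is the better choice if you need continuity with earlier data or your assay contains mouse antibodies. In that case, send us your order number and photos of both labels so we can check what was ordered and look into an exchange.

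If it stays blank with an anti-mouse conjugate that you know works, send us the lot number and plate readings, as replacement would then be warranted.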